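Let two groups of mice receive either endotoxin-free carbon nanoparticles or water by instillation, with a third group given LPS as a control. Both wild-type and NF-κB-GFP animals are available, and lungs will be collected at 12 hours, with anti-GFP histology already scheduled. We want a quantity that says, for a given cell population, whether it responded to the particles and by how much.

Begin with what each measurement requires. A stained cell requires detectable GFP. To infer "no response" from "no stain", every response would have to produce that signal. LPS staining establishes no such rule, and particle-exposed reporter lungs can be blank although the exposure induces epithelial chemokines in wild-type animals. We therefore need a quantity independent of GFP.

Inflammatory transcripts supply one. RNA from a mixture does not reveal its cellular source, so first purify type II cells and macrophages separately.

Each PCR cycle approximately doubles the product, making starting abundance proportional to 2^(−Ct). Correcting for input gives

ΔCt = Ct(target) − [Ct(Actb) + Ct(Hprt)]/2.

Dividing exposed abundance by vehicle abundance within one population gives

fold induction = 2^(−[ΔCt(exposed) − ΔCt(vehicle)]).

This ratio measures a response without identifying the pathway behind it. A value near one supports a negative call when that population's positive control has worked. Calculate it for Cxcl1, Cxcl5, Tnf and Il1b, and count populations with clear induction as responders, whatever their histology shows.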